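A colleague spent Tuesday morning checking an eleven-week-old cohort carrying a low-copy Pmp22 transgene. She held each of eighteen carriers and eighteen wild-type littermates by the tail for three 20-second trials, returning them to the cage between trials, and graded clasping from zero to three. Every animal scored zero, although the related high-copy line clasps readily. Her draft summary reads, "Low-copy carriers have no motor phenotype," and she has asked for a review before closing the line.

No mouse hung for more than 20 seconds at a stretch, and these carriers are the animals in which any disease is likely to be mild. Such mice can look normal through the first minute or two and then slowly bring their legs together, while most wild types stay spread for six minutes. Three short trials cannot be assumed to reveal this. Fatigue may drive the closure, although that is untested, and rests could allow recovery. A graded clasping score may also overlook partial narrowing.

For now, the summary should read, "No clasping was seen within 20 seconds." Before closing the line, she should do the following.

1. Obtain ethical approval for one continuous six-minute suspension per mouse. This is the change that matters most.
2. Suspend each animal from a fixed support and film it with the abdomen facing the camera, stopping for distress.
3. Settle the measurement rules in advance. A sensible but unvalidated option is to draw lines from the tail base to both heels every ten seconds, omitting frames with climbing or twisting.
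4. With genotypes concealed, average the angle between those lines at 1–2 minutes and again at 4–5 minutes.
5. Compare the groups in each window, using one value per mouse and making the late angle the primary outcome. Subtract the early angle from the late one to describe the closure.
6. Check that the wild types mostly remain spread, and examine the setup and background strain if they do not. They supply the normal range, as there is no universal cutoff.
7. Plot the angle for each minute, because support for these windows is narrow and her line may differ.

Late narrowing would suggest mild impairment, to be corroborated by rotarod and nerve conduction. A normal result should be reported with its duration and the animals' age, since neuropathy could still be present or develop later.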